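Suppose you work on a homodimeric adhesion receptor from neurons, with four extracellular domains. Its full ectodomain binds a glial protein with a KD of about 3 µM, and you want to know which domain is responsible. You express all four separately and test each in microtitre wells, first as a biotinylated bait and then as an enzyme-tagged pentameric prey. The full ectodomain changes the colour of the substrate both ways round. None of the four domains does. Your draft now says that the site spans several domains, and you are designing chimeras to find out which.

A well changes colour only when prey binds the bait and stays there through the washes. Cutting up a dimeric receptor may separate subunits that need each other, and clustering five copies need not reunite them properly. So your blanks mean only that this assay detected no binding.

Here is the thing to remember. Before you make any chimera or forced dimer, run all four negative domains by surface plasmon resonance, or SPR. A domain that fails as both bait and prey can bind on a chip about as tightly as the whole ectodomain. Perhaps crowding lets the fragments pair, or perhaps it helps that nothing is washed. Neither explanation is established, and the evidence is too slight to say how often this happens, so you test your own receptor.

Capture about 150 response units of biotinylated tag on a streptavidin chip as your reference. For each domain and the full ectodomain, capture that amount multiplied by construct mass over tag mass. Gel-filter the glial protein just before use, ideally as a monomer, because multimers exaggerate affinity. Inject from a tenth to ten times the intact KD, here 0.3 to 30 µM. Use about 20 µl/min for equilibrium and 100 µl/min for kinetics.

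Subtract the reference and fit the plateaus to R = Rmax × C / (KD + C), where C is the injected concentration. Compare KD and dissociation rate with those of the immobilised full ectodomain. Next, compare Rmax with captured response times partner mass over fragment mass. A shortfall with a normal KD suggests that only some molecules are active. Retry negatives at higher density with a matched reference, check that duplicates overlay after regeneration, and repeat with independent preparations.

If one domain binds specifically and saturably with near-intact affinity, it holds the main site, although dimerisation may still matter. If none does, check folding and oligomeric state, and then build adjacent pairs and forced dimers.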